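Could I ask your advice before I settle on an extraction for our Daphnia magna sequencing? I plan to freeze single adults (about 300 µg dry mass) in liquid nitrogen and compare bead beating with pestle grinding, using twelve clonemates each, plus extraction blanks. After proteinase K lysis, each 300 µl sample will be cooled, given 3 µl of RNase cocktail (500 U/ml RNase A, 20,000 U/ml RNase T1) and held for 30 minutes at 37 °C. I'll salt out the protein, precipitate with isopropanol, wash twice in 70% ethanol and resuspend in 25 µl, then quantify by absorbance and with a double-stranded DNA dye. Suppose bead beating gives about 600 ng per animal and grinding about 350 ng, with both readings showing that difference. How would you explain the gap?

The first question is whether the extra 250 ng is DNA. An adult Daphnia contains considerably more RNA than DNA, and RNase added to a lysate containing proteinase K may not finish its job. Surviving RNA or precipitated fragments could therefore raise the absorbance. However, a double-stranded DNA dye responds only weakly to RNA, so explaining its result this way would require a large RNA excess, which would push the absorbance estimate far above the dye estimate. Agreement between the two readings argues strongly against that. The concentrations, about 24 and 14 ng/µl, are comfortable for the dye and adequate for absorbance.

A second possibility is that bead beating changes the measurement by shearing the DNA. Fragments of several kilobases give essentially the same dye signal per unit mass as longer molecules, and severe fragmentation would tend to lower both signal and recovery. Shearing therefore cannot plausibly create a 1.7-fold advantage, although it could affect suitability for sequencing.

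That leaves the physical handling. A small animal in a flexible carapace can slip past a pestle, leaving pieces of tissue that digest slowly and are discarded with the protein pellet. Some material also leaves on the pestle itself, a meaningful loss from only 300 µg. Beads strike the whole sample repeatedly in a closed tube, exposing more tissue to detergent and proteinase K.

The likeliest explanation is thus that bead beating really recovers about 70% more DNA, through more complete disruption and smaller handling losses. It is the sensible choice for short-read sequencing, with library input based on the dye reading. For long reads, compare fragment sizes first, since the smaller yield from grinding may contain longer molecules.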